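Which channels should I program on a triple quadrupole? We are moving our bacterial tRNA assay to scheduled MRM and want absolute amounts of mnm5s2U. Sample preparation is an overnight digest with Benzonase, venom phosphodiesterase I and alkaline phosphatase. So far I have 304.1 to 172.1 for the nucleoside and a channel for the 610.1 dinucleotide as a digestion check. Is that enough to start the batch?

Add a precursor near m/z 458.1. Those enzymes can release some mnm5s2U as an uncharacterized product 154 Da heavier, which your channels would miss even with the dinucleotide nearly gone. Evidence is sparse, so scan a pilot digest across the full gradient, since the product may elute elsewhere. Check its isotope pattern, modified-base fragments and absence from an enzymes-only injection, then choose a transition from its measured spectrum. Total the three forms using a separate response factor for each. If the extra forms are substantial and you cannot calibrate them, report free mnm5s2U as a lower bound.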